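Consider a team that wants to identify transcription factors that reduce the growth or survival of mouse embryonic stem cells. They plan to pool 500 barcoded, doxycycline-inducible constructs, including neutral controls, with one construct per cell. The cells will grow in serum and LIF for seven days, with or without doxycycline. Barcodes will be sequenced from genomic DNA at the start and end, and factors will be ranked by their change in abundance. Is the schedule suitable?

The length of a pooled screen should follow from its readout. When the aim is to detect differentiation in single-cell transcriptomes, a long induction in these cells loses hits. Many potent factors change expression within a day, and some then become so scarce that too few cells remain to be scored. Such screens are best harvested mainly at about 24 hours.

Here the measured quantity is abundance. A construct that dwindles is giving exactly the signal sought, and its cells need not survive to be profiled. Differences in net growth compound with time, so a week reveals deficits that would scarcely register after one day. The standard depletion procedure applies.

1. Collect a starting sample to establish that each construct is well represented. A barcode that is missing from the outset cannot show depletion.

2. Divide the pool into induced and uninduced cultures, with about three independent replicates of each.

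3. Grow the cultures for seven days, renewing the medium and doxycycline regularly. Carry at least several hundred cells per construct through each passage so that chance losses remain small.

4. Extract enough genomic DNA to preserve that coverage, then amplify and sequence the barcodes.

5. Normalize each construct's count to the neutral controls in the same sample, adding a small pseudocount to handle zeros. Calculate log2 of the normalized induced count divided by the normalized uninduced count at day 7.

6. Call hits where this value is consistently negative across replicates and lies beyond the spread of the neutral controls.

7. Confirm the leading hits in individual lines with live cell counts and a cell death assay. Barcode depletion measures net growth, and these follow-up assays help to distinguish increased death from reduced division.

The team should keep its seven-day culture and rank the factors by depletion, as planned.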